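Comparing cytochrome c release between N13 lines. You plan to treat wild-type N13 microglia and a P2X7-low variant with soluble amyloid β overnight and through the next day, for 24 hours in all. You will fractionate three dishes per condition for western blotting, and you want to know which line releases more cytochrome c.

Blot the mitochondrial fractions, with untreated controls for each line. Try percentage loss, 100 × (1 − treated/untreated), normalised to VDAC if treatment leaves VDAC steady. Degradation or reduced synthesis may contribute to this figure.

Cytosolic bands can reverse the ranking. Wild-type cells lose about a third more from their mitochondria, yet carry slightly less in their cytosol. The missing protein probably departs in shed microvesicles, although injured cells could also leak it and shed debris. Whichever applies, rank the lines by what their mitochondria lose.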